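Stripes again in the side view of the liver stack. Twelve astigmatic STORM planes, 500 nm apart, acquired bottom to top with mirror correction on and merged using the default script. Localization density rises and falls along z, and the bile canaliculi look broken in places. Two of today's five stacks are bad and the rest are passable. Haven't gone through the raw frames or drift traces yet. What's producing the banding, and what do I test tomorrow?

Most likely each plane yields good localizations over too thin a slab to overlap its neighbours. Residual aberration and liver background narrow that range, and weakened astigmatism at depth can compress it, which would explain why only some stacks fail.

Before imaging, plot a z histogram for each plane in one bad and one passable stack, before and after filtering.

- Regular dips between planes point to insufficient overlap. Loosen the width or z filters if the missing localizations reappear without them. Otherwise, use smaller steps and recheck the mirror correction at depth.
- Flattened slabs with nearly round raw spots suggest compressed z, especially if the bad stacks were tens of micrometres deep with an oil objective. Higher-order spherical aberration survives correction and weakens ellipticity. Increase astigmatism with depth, simulating the PSF to find the amplitude that restores your calibration curve.
- Canaliculi that jump or double at the joins suggest merging errors or drift. Check the script's step size, z sign and refractive index scaling, since an oil objective moves the focus less than the nominal step in aqueous buffer. Inspect the drift traces and register neighbouring planes by their overlap.
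- Counts that fall with acquisition order suggest bleaching or tired buffer, especially if the bad stacks came last. Use fresh buffer and cycle through the planes repeatedly.

Tomorrow, first check at a bad stack's depth that known stage steps, scaled for focal shift, give matching z shifts, since finer spacing can hide compression. Then image neighbouring fresh regions at 500 and 250 nm steps, using repeated sweeps of a few hundred frames per plane. If only the finer stack is smooth, keep that spacing. If both band, run a stack of beads in agarose through the same script to separate processing from tissue effects. Don't interpret the canalicular breaks until they persist with shifted plane positions.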